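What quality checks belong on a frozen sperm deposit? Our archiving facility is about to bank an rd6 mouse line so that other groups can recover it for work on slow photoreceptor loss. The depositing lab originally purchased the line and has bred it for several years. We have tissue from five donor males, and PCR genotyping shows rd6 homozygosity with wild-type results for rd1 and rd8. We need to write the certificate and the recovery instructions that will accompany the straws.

A targeted genotyping result describes only the site that was assayed. Your rd1 result covers exon 7 of *Pde6b*, whereas rd10 lies in exon 13 and has been detected in rd6 mice of commercial origin. A carrier donor would pass your checks and transmit it through half his sperm. When carrier descendants met, about a quarter of their young would be homozygous, and on the rd6 background these lose the outer nuclear layer by six weeks. Recipients would be studying a much faster disease than they ordered.

Above all, test each donor before freezing or pooling anything. Make a separate PCR product spanning exon 13 and Sanger sequence position c.1678, where rd10 changes C to T (p.R560C). In coding-strand orientation, wild-type males give only C, carriers give superimposed C and T, and homozygotes give only T.

Bank sperm from rd6 homozygotes that are wild-type for rd1, rd8 and rd10. Substitute another male for any carrier, or breed him to a noncarrier and choose clean rd6 homozygous sons. Retain donor DNA, and list the exact sites tested on the certificate.

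The recovery instructions should require the same four genotypes for recovered founders and any animals brought in later, because egg donors contribute alleles too. Once rd6 homozygous litters are available, recipients should image them by OCT at four and six weeks. A subset with marked thinning or detachment points to an additional mutation, possibly one outside the panel. Surveillance should carry on, as recessive alleles may take generations to pair up.

For outliers that genotyping cannot explain, recommend whole genomes at around 30-fold depth from affected and unaffected kin. Where an affected-by-unaffected cross yields both kinds of pup, apply a recessive filter (homozygous affected, heterozygous unaffected) and a dominant one (heterozygous affected, wild-type unaffected). Rank coding variants first and verify them in other animals.

Nobody can infer how widespread rd10 is from the one colony known to be affected, but checking your deposit takes only five amplicons.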